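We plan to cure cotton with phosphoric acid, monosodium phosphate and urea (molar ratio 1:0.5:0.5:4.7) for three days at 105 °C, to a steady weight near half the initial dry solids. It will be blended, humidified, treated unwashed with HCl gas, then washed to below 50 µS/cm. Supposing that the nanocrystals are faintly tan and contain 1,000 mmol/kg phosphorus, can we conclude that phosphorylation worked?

Best answer: Running two reactions without purification between them raises the possibility of carryover, because an unfinished first step supplies extra reactants to the second. With this chemistry, a short cure leads to immediate, permanent blackening in HCl, probably from remaining urea or its products.

That requires material that has yet to finish losing mass. Yours will have reached a plateau at the expected weight, which is the condition under which unwashed hydrolysis works. Properly cured cotton can be slightly brown, and the gas deepens that only a little.

Your final wash removes soluble phosphate, so read the analysis normally. Report successful phosphorylation, at a level typical of good cotton preparations.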